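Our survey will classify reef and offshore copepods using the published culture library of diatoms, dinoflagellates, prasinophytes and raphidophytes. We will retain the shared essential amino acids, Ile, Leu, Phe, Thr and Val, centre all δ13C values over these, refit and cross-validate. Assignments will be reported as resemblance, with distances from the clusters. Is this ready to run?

Review: Some copepods eat other animals, but essential amino acids pass up food chains with little change in δ13C.

Trimming a published panel to the shared variables does invite scrutiny, since two classes can collapse together when the measurement that distinguishes them is cut. In this library that happens when isoleucine goes: diatoms and prasinophytes overlap, obscuring the contrast between reef and offshore feeding.

Your list retains Ile. Its only absentee is Lys, which helps somewhat but is not required for these four groups to separate. The shared panel therefore supports the comparison you want, and there is no reason to commission further measurements or pool sources. Centre cultures and copepods over the same five and proceed as written.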